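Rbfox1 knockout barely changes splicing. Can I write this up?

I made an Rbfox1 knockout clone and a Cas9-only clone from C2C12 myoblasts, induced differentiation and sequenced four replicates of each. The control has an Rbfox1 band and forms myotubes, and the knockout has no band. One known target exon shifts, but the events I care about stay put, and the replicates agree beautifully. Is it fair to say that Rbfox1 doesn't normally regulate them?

Most people would treat the Cas9-only clone as normal, but a selected clone can make far less protein than its parent while still showing a band and functioning. If f(x) is the spliced fraction at protein level x, you measured f(control) − f(0), and your claim concerns f(parental) − f(0). A control at a quarter of the parental level shows a quarter of a linear effect, and perhaps none of a threshold effect. Every replicate shares that bias.

1. Above all, measure the level. Differentiate parental cells, several control clones and the knockout together. Run them on one blot beside parental lysate at 100%, 50%, 25% and 12.5%, with loading and differentiation markers.

2. Pick controls close to parental expression, and assay splicing in the parental cells too. At comparable read depth, a weak control can reveal very sensitive targets, but it cannot rule out others.

3. Score each event as spliced/(spliced + unspliced), or included/(included + skipped) for cassette exons. Raw junction counts also track transcript abundance.

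4. Confirm several established targets by RT-PCR. Your one responsive exon may simply need very little Rbfox1.

5. Add Rbfox1 back to the knockout in graded doses up to the parental level. Since clones can adapt, also deplete it acutely in parental cells or titrate it against a minigene. If parental splicing differs from both clones, rescue helps separate dosage from other clonal changes.

6. For now, write: "We detected no difference at these events between the clones. Regulation at parental Rbfox1 levels has not been excluded." If the control matches the parent, known targets respond and acute depletion agrees, you can claim little influence under these conditions.

The evidence for weak controls comes from a single cell line, and low dosage was not proven to hide a splicing effect there. Compensation, for example by Rbfox2, also deserves testing.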